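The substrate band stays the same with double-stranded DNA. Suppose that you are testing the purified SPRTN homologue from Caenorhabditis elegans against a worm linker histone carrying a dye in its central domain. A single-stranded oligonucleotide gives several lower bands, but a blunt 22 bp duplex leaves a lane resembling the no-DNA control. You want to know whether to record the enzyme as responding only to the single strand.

The duplex may be inactive, or the cut may be too small to notice. Purified SPRTN can respond to short blunt DNA by shaving about 2 kDa from labelled H1's C-terminus. A central dye would remain on the large piece, which could migrate with uncut protein. This masking has not been confirmed, so use the following test to settle your case.

Label the worm histone with Cy5 on a cysteine added at its C-terminus, and remove all free dye. Digest this and your original substrate in parallel with no DNA, purified duplex or the single strand, sampling over two hours. Include inactive enzyme. Choose a gel that retains 2 kDa peptides, starting with Tris-Tricine. Do not let the front run off, and scan the entire lane before staining.

If the single strand now fails, troubleshoot the enzyme and gel. If it works and neither label reveals cleavage with the duplex, record the duplex as inactive toward this histone here. If a small Cy5 product accumulates above the controls, record the duplex as an activator, and use the C-terminal label from then on wherever the central dye shows nothing.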